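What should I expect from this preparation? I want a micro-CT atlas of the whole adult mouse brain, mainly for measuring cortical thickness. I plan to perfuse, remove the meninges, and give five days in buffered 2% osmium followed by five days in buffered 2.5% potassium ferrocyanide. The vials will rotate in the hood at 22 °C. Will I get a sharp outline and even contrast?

Best answer: You have given two baths the same time, presumably because they have the same distance to cover. That overlooks what each does on arrival. When the second can undo the first, the outer layers spend days being stripped while you wait for the interior.

A separate ferrocyanide bath can remove osmium from the surface inward, and your surface is the cortex. Expect a pale outer zone, possibly with pale patches around vessels. Over five days at room temperature the tissue may also start to disintegrate, though evidence on when that begins is thin. A faded or eroded boundary would make the cortex measure too thin.

Cutting the bath to an hour or two risks leaving the interior untreated, and labs don't agree on a safe limit. The 17–22 hours that can work with further osmium applies to 2 mm blocks. Use a protocol validated for whole mouse brains instead. One has long rinses and 48–72 hours of ferrocyanide at 4 °C. Follow all of it, including the temperature and any later osmium. If you must work at 22 °C, test several durations on spare brains, compare outer cortex and core by electron microscopy, and use the shortest that gives adequate contrast with an intact surface.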